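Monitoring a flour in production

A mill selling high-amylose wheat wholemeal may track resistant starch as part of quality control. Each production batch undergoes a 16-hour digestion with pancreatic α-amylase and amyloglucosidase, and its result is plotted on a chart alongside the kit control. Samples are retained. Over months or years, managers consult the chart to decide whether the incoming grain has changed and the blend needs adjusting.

A step in such a chart may originate in the laboratory. Replacing the α-amylase lot can double or halve a wholemeal reading while kit controls and purified starch remain nearly constant. Interference from other flour components is a possible but unproven explanation, and the frequency of such shifts is unknown.

The analyst should therefore mark the enzyme lot against every point and chart stored normal and high-amylose wholemeals in every run. Before a lot runs out, several flours are assayed with it and its successor over several runs, with all other reagents fixed. For each flour:

Lot factor = exp[mean of ln(successor result / current result)]

Exponentiating the confidence limits of that mean gives the factor's interval. The chart may be rescaled by one factor only when the flours agree. Otherwise, or when the earlier enzyme is exhausted, retained batches must be remeasured together before anyone alters the blend.

Dividing by a reference flour is no guaranteed remedy. Flours respond unequally, so even same-day ratios can change with the lot. Any claimed fold difference needs confirmation with a second lot.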